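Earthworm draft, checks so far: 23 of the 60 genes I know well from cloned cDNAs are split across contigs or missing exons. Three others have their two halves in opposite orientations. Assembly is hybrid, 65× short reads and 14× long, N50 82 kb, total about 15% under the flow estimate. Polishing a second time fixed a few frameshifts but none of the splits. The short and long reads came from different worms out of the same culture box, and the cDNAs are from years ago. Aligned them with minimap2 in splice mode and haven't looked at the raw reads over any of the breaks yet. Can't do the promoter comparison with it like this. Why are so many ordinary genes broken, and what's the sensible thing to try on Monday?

My best bet is fragmentation caused by high heterozygosity and thin long-read coverage. Earthworm haplotypes can be very divergent, and two worms give you up to four, weakening hybrid overlaps. At an 82 kb N50, many intron-rich genes will cross a break anyway. Polishing cannot join contigs.

On Monday, I'd work in this order:

1. Realign the cDNAs with GMAP and their proteins with miniprot. Exons that reappear were alignment misses. Compare COI across the cDNA source, if available, and both read sets, since cultures can hide cryptic species.
2. Map both read sets and inspect ten breaks in IGV. Half-depth, overlapping contigs suggest separated haplotypes, so try purge_dups. Very high depth suggests repeats, while long reads petering out means insufficient coverage.
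3. Inspect the three reversed genes. Orientation means nothing across separate contigs. Within one, reads clipped at the same point indicate a misjoin to break, while clean spanning reads suggest a real variant or chimeric cDNA.
4. Start Flye on the long reads alone, polish, and rescore your 60 genes, though 14× is marginal.

If the breaks point to repeats and you used DBG2OLC, a rerun with filtered short-read contigs may help, since repeat contigs link unrelated long reads. Plot depth against length, keep contigs over about 300 bp in the single-copy and half-depth bands, and rescore the genes.

If most remain broken, get about 30× HiFi or 40× Nanopore from one worm, avoiding gut tissue. Your promoter comparison only needs the first exon and its upstream sequence intact, so many split genes may already be usable, and local assembly plus PCR could recover the others.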